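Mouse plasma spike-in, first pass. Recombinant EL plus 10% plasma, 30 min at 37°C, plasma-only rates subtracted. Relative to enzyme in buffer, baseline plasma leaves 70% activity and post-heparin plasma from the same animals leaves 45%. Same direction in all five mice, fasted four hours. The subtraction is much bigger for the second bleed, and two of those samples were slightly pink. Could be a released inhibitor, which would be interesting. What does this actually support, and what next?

It supports lower apparent EL activity in post-heparin plasma, but not yet a released inhibitor. My first suspect is the subtraction: heparin releases lipases that compete for substrate, so the rates may not add. Heparin carryover comes next: around 1 U/ml can speed soluble EL's decay at 37°C and mimic inhibition, though that's uncertain in plasma. Hemolysis can quench fluorescence, but two pink samples can't explain all five.

Add EL to each plasma either immediately before reading or 30 minutes earlier, using initial rates and matched blanks. Include both buffer and baseline plasma with heparin at the expected carryover, and spike in free dye to check quenching.

An immediate gap that closes with more substrate suggests competition, while one that grows suggests inactivation. If added heparin reproduces it, you needn't invoke anything released. Otherwise, repeat with saline-injected controls for the second bleed, then try size fractionation. ANGPTL3 depletion comes last, since heparin can block its inhibition of EL.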